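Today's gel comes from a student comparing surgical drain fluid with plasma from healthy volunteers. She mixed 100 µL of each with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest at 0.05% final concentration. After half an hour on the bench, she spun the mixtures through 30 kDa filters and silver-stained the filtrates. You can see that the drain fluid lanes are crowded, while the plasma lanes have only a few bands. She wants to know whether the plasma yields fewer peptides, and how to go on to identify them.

When should a nearly empty lane make us doubt the extraction? It should when the fluid was filtered in urea alone, which recovers peptides poorly, probably because they stay bound to large proteins or the membrane. We would then extract again with RapiGest or trifluoroacetic acid before interpreting anything. But look at her buffer. RapiGest was in both samples before they reached the filter. She can take the ordinary reading, that her plasma yields fewer peptides, and continue with the filtrates she has.

Let us follow the procedure through. Her mixture came to 6 M urea and had its 30 minutes at room temperature. The filtration uses a buffer-rinsed 30 kDa regenerated cellulose unit, spun at 14,000 g for 30 minutes. A wash with 100 µL of extraction buffer follows, and the two filtrates are pooled. About 22 µL goes on a 10–20% Tricine gel for silver staining, next to 1 µL of unfiltered sample.

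Now she takes 80 µL of each filtrate, adds 5 µL of 10% formic acid, and desalts on StageTips. She runs LC-MS/MS without digestion, because she wants the peptides as the body made them. For the same reason, she searches with nonspecific cleavage. She allows methionine oxidation and deamidation and sets a 1% false discovery rate.

Then she compares unique peptide counts, since protein counts can conceal differences. She should expect a few thousand peptides from acute wound fluid once several injections are merged, and severalfold fewer from healthy plasma. Those expectations rest on limited evidence, and they describe identifications at roughly 700 to 6,400 Da, without telling us absolute amounts.

Finally, she checks repeatability by dividing one preparation between two filters. Matching lanes can still give noticeably different peptide lists, so she replicates preparations and injections before declaring any particular peptide absent from plasma.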